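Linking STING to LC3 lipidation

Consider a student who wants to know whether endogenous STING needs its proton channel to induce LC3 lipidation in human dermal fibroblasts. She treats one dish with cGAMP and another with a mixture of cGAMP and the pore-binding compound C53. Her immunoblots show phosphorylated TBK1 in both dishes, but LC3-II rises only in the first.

This pattern separates lipidation from TBK1 signaling without implicating the channel. Co-applied C53 can hold STING in pre-Golgi puncta, which activate TBK1 although the protein never reaches the vesicles where most lipidation occurs. Findings vary among laboratories, so the student should look for these puncta herself.

She should then stimulate with cGAMP alone and introduce C53 at the Golgi peak, ahead of lipidation. An imaging time course locates this point, typically at 30–60 minutes in fibroblasts. Reduced LC3-II at two hours supports a channel requirement provided that parallel confocal images show STING passing through the Golgi.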